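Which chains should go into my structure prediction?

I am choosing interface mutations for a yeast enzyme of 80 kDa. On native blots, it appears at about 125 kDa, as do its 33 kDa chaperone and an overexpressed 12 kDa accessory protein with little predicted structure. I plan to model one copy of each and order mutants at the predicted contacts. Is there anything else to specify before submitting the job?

Establish the chain list first, because a predictor may draw contacts between whatever you supply. Your masses add up, but a disordered accessory protein can push a real trimer far above 125 kDa. Your band could then hold enzyme–chaperone pairs beside unrelated accessory oligomers, which overexpression may encourage.

The decisive experiment is to reconstitute the pairs and the trimer, confirm their contents, keep them cold, and run them next to your lysate. Include a dilution series of each protein alone, on both native and SDS gels. Several native rungs collapsing into one SDS band point to self-association. Probe full lanes for everything. If any component sits in a membrane, spike the standards into lysate before rejecting them, since lipid and detergent alter mobility.

Then check whether the accessory signal survives deletion of the enzyme, and whether co-immunoprecipitation tracks the band in deletion and rescue strains with measured expression. Model only combinations supported by both migration and binding.

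Experience differs between labs, so let your own controls decide before you order mutants.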